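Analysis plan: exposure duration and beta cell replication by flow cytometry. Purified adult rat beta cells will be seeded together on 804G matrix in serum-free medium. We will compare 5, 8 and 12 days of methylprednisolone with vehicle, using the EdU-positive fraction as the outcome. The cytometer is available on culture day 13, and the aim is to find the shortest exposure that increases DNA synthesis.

All arms will start on day 1, with medium and drug renewed every three days. Each will receive EdU for its final 72 hours and be harvested and fixed with matched vehicle wells on day 6, 9 or 13. A shared harvest would postpone the shortest exposure until day 8. These cells can lose glucocorticoid responsiveness by day 6 while remaining viable, so that arm could misleadingly appear too brief. Early, continuous dosing keeps recruiting cells for two weeks. Any negative arm first dosed after day 3 will be classed as inconclusive and repeated.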